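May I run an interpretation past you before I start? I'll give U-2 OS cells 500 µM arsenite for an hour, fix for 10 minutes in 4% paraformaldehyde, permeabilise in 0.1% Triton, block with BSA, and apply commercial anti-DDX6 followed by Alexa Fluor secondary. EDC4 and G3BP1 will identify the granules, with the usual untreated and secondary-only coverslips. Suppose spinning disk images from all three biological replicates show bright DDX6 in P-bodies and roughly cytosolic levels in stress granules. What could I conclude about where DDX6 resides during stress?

My first thought is whether the antibody could see DDX6 in one granule and miss it in the other. DDX6 has different partners in different complexes, so an epitope could be covered in stress granules. But to hide enrichment comparable to that in P-bodies, masking would have to remove most of the signal selectively and happen to leave it near the cytosolic level. Bright P-bodies would show that the antibody recognises fixed DDX6 in a dense assembly full of binding partners, while G3BP1 staining would show that antibodies can reach stress granules. Masking could conceal modest enrichment, but I see no particular reason to expect it to reverse the contrast.

I also wonder whether loosely held DDX6 could wash out. You are crosslinking before adding mild detergent, however, so wholesale loss from stress granules, with cytosolic DDX6 and G3BP1 retained, seems unlikely. The pattern also fits DDX6's established role as a core P-body protein.

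I would conclude that, after an hour of 500 µM arsenite in U-2 OS cells, DDX6 is strongly concentrated in P-bodies, with little or no enrichment detectable in stress granules by immunofluorescence. I would measure the G3BP1 regions with EDC4-positive pixels excluded, since the two granules often dock. Cytosolic intensity does not mean that DDX6 is absent from stress granules, and because P-bodies occupy so little volume, much of the total protein may still be diffuse in the cytoplasm.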